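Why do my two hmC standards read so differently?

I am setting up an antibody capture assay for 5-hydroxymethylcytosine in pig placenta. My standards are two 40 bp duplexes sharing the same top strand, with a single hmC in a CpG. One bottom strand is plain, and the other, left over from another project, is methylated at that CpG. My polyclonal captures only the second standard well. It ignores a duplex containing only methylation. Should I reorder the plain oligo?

Capture signals arise when antibody recognizes hmC in its surroundings, and in a duplex those include the other strand's cytosine. Your standards present hmC/C and hmC/mC, where mC is methylcytosine. A polyclonal can strongly favour the latter despite identical hmC content, and raising its concentration may not close the gap. Your methylation control is consistent with this, as mC can assist binding without being a target.

Before reordering, complete the set with hmC/hmC, mC/mC and C/C versions, plus the hmC strand alone as a positive control. Label one strand and anneal with surplus unlabelled complement. Incubate roughly 0.75 nM probe with antibody at 1:100 and 1:200 and a few micromolar competitor duplex, overnight at 4°C. Run a cold native gel, measure shifted/(shifted + free), and extend the titration. An intact hmC/C duplex that stays free while hmC/mC shifts points to the antibody. This check matters because the effect is known from only one polyclonal.

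To measure placental hmC whatever its partner, denature both samples and standards before capture and include IgG.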